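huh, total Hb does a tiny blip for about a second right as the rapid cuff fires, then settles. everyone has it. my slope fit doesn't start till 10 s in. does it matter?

No, it doesn't matter for your slope. A one-second blip at inflation is almost certainly mechanical: the cuff jolts the tissue under the probe and pushes a little venous blood distally. It has settled about nine seconds before your fit begins, so keep the window as it is. As long as total Hb stays roughly flat through the fit, there is nothing to fix, and the blip makes a handy marker of when the cuff fired.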